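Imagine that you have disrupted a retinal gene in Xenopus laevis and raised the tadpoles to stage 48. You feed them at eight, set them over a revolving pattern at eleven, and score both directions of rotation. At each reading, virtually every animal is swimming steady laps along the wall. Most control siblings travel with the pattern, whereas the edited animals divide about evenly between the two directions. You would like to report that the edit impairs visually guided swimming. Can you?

Start by asking what a low score is made of. The fraction following is the fraction whose direction you can score, multiplied by the fraction of those that go the right way. A recent meal can pull down the first term, because satiated tadpoles often stop swimming. When that happens, a dish of perfectly sighted animals can score like a blind one, and that is why people withhold food for about a day before this assay.

Now look at what our animals were doing. Virtually all of them were swimming laps, in both groups and at both readings. The first term is therefore close to one. Whatever breakfast might have done on another day, it has not hidden anyone's direction here. The difference lies in which way the swimmers went, so you have no reason to discard this session or repeat it after a fast.

Go ahead with the ordinary analysis. First, tabulate the clockwise, counterclockwise and unscorable animals in each dish. Second, divide the number moving with the pattern by the number in the dish. Third, do the same for the reversed rotation and average the two fractions, so that a habit of circling one way cannot pass for following. Fourth, compare edited and control groups using the dishes as your replicates, since animals sharing a dish can influence one another. Finally, show the scorable counts alongside the result, so that your reader can see that both groups were active.

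What should you expect from an animal that gets no guidance from the pattern? It has two ways to go around, and it will match the stimulus about half the time by luck. That describes our edited group, while the siblings show that the stimulus works. Provided the difference holds across dishes, you can report impaired visually guided swimming. Locating the defect within the visual pathway will take other experiments.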